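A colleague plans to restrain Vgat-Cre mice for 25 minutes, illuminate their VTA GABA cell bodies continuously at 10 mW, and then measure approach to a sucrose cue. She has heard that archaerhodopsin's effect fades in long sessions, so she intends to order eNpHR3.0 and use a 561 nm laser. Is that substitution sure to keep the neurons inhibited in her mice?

It is the right substitution, but it is no guarantee. In this preparation, eArch3.0's influence on accumbens oscillations declines over a minute of light. That of eNpHR3.0 continues for half an hour, which covers her session, and is enough to change how mice behave afterward. The neurons may still fire to some extent, and laboratories have had differing results.

The plan therefore needs one addition. She should record light-responsive units in a few restrained mice for the full 25 minutes, expressing early, late and post-light firing as percentages of the restrained, light-off rate. Brief test flashes would show that the cells respond, but not that they stay suppressed. She should also give fluorophore-only mice the same illumination.

Should firing recover under the light or overshoot afterward, a shorter exposure is worth trying, as is validating another inhibitor. She should order eNpHR3.0 now and begin the sucrose experiment once she has seen suppression last through minute 25.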